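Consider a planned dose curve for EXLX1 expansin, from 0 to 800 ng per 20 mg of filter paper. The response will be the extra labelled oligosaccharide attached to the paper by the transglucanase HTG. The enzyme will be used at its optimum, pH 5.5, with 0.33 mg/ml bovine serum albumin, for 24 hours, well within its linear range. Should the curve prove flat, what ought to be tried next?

A flat curve commonly suggests exhausted substrate, but the reaction's linearity excludes this. The more telling feature is that the dose of one substance is being read through a catalyst optimised on its own. How fast a catalyst works and how much it gains from assistance are separate properties, which need not peak together.

For HTG and expansin they do not. The gain is insignificant at pH 5.5, moderate at pH 6–6.8 and largest at pH 4.5, for reasons that remain unknown. Flatness would thus say little about the expansin, and purifying more could waste weeks.

The next experiment should fix the dose at 800 ng and vary the pH. Prepare triplicates with and without expansin at 4.5, 5.5, 6 and 6.8, using 0.15 M succinate and verifying the pH of each complete mock mixture. Subtract inactive-HTG blanks, then repeat the dose curve where the ratio is reproducibly highest and counts comfortably exceed background. Leave the albumin in. Authentic stimulation persists even at a 1250-fold excess, whereas without albumin a rising curve might reflect nothing more than rising protein.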